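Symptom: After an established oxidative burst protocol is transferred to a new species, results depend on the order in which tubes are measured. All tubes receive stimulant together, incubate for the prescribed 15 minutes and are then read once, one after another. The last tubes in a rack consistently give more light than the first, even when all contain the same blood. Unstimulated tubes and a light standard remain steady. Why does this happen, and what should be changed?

Most likely, the response is still rising at 15 minutes in this species. Because the tubes are stimulated together but read in turn, later tubes have had longer to react. The steady light standard and unstimulated tubes argue against instrument or background drift.

To confirm this, stimulate one tube and read it every minute or two until it has clearly peaked, keeping it at 37 °C. Allow at least 90 minutes, because PMA-stimulated whole blood peaks within about 15 minutes in several mammals but can take about an hour in horses, depending on the protocol. The rise just after 15 minutes should match the increase across a rack. Repeat with several animals, since timing varies between individuals.

The best fix is to record a curve for every tube and report peak height, time to peak and area over a fixed window. If single readings are necessary, choose a time near the peak, where the curve is flattest, and stagger stimulant addition to match the reading interval. For example, start one tube every 30 seconds and read in the same order at the same pace. Randomise groups across the rack and put the same control blood first and last.

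If the trend survives staggering, check for tubes still warming up or an unevenly heated block, and prewarm blood and reagents. Existing results are biased by reading position, so repeat any comparison in which one group was always read first.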